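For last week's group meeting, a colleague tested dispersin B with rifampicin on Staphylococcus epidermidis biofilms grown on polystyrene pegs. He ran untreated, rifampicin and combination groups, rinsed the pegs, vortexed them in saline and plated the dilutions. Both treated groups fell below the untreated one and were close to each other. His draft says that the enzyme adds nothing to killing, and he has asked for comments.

Comparing drug with drug plus enzyme is customary, but it assumes that a colony represents equally many living cells in each group. Dispersin B cuts a polysaccharide that holds these bacteria together. Clusters that withstand vortexing may therefore separate only in the combination group, adding colonies that offset extra deaths.

The essential omissions are an enzyme-only group and microscopy of the vortexed suspensions. He should repeat the work with both, also counting the well contents and rinses. Using mean log10 values, he can then estimate (combination − rifampicin) − (enzyme − vehicle) and its confidence interval. A negative interaction supports a benefit if the inflation is similar with and without rifampicin.

Should clumping differ, he should wash out the drug and sonicate half of each sample gently until counts level off and particle sizes agree. This remedy needs local validation, including proof that it spares already dispersed cells.

Meanwhile, the draft should read, "Recoverable CFU did not differ, and disaggregation could have masked killing." It should not claim that concealed killing occurred.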